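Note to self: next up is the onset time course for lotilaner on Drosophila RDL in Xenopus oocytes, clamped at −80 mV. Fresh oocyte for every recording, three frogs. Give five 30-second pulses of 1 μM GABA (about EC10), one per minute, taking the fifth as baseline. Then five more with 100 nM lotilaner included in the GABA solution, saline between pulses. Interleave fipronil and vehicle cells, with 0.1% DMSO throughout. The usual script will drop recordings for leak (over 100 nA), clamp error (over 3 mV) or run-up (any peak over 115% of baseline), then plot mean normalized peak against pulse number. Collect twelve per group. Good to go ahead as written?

At EC10, the baseline uses a tenth of the available response, so the 115% cutoff corresponds to moving from 10% to just 11.5% of maximum. With a Hill slope near two, a shift of only about 8% in GABA sensitivity would get there. There is ample room for the current to rise, and very little is needed to lose a recording.

What could cause such a rise? Ordinary drift could, but so could lotilaner. It is expected to inhibit, yet an allosteric ligand can alter gating as it begins to bind, and a low GABA concentration would expose any early enhancement. I cannot say that this happens. However, because the rule covers any peak, the script would discard precisely the cells that showed it, leaving a clean-looking decline among the survivors.

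Would the controls reveal that? Vehicle cells measure drift and fipronil shows that block is detectable, but neither restores excluded lotilaner cells. Even without enhancement, the rule selects unevenly: upward drift removes a vehicle cell, while the same drift hidden beneath inhibition passes. Collecting twelve survivors per group preserves that bias.

Is drug delivery limiting? Each milliliter at 100 nM holds 100 picomoles, far more than the femtomoles of receptor plausible on an oocyte, so receptor binding will not deplete it. The total exposure of 150 seconds may not reach equilibrium, but an onset measurement can be informative without a plateau. Fresh oocytes prevent drug retained in one cell from affecting the next recording, and DMSO is matched. The leak and clamp limits address recording quality and can stay.

The run-up rule is the part that selects directly on the result being measured, and five drug-free pulses already offer an independent way to judge stability. Before collecting, restrict that rule to those five pulses in every group, so that any rise after treatment begins stays in the time course. With that edit, go ahead.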